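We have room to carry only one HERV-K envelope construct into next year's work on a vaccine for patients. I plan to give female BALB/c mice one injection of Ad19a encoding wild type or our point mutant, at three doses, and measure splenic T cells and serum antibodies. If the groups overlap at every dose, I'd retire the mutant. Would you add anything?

I'd add a comparison outside adenovirus. A HERV-K envelope mutant that ties in Ad19a in these mice, even across doses, can induce stronger T cell and antibody responses as mRNA. Your rule would discard it.

If the groups overlap, make both constructs as mRNA in lipid nanoparticles. Prime and boost about ten mice per construct intramuscularly with 1.5 µg, splitting 100 µL between the hind legs. Count IFN-γ/TNF-α double-positive splenic T cells after 5 hours with peptide, and measure antibodies by ELISA. Expect lower responses than with Ad19a, so judge the mutant against wild-type mRNA. A win there would not establish that it improves the adenoviral vaccine.

Since this is for patients, also put your existing vectors and an empty vector on donor-matched human monocyte-derived dendritic cells, starting at a multiplicity of infection of 50. Read surface antigen and viability at 48 hours. Vectors that tie in mice can differ in antigen display in these cells.

Keep the mutant in next year's plan, and budget twenty mice for the mRNA comparison.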